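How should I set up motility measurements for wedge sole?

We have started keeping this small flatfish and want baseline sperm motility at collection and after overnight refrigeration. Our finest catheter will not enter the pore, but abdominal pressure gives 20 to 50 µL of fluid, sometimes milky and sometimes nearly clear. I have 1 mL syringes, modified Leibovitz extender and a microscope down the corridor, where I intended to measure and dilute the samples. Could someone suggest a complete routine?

Bring the extender to the fish and have it inside the syringe before you strip. Without a catheter you will probably collect urine too, and urine appears to start sperm swimming by shifting osmolality and pH. They would be deteriorating all the way down the corridor, and later dilution would not restore them. Keeping only the milky drops wastes sperm without guaranteeing a clean sample.

1. Load four times your lowest expected yield, which means 80 µL of extender for 20 µL of milt. Push it right to the tip and note the reading.
2. Massage gently and repeatedly over the testes, then press along the ducts towards the pore.
3. Pull every drop into the extender as it emerges, including the first and any watery ones, and mix gently.
4. Check the total by pipette in a microtube and subtract the preload. A total of 115 µL would mean 35 µL of milt.
5. Bring the extender up to four times the milt volume, here by adding 60 µL. If you already have too much, record the dilution factor as total volume divided by milt volume.
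6. Carry the tube over ice and store it at 4°C.
7. Activate 1 µL in about 20 µL of seawater and score it at 30 seconds, in triplicate. Reject samples that barely move, whatever their colour.
8. Retest in the morning. Expect a decline, and report both the share of samples still moving and the motility among those.

Support for this comes from Senegalese sole alone and concerns motility rather than fertility. To check it in your species, collect from each male both ways, alternate which goes first, and compare the samples fresh and after storage.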